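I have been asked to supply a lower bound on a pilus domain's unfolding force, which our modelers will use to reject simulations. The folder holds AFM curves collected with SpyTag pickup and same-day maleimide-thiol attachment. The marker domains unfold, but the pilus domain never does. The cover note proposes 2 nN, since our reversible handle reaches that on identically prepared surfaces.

I cannot borrow that number. The reversible handle probably owes its reach to anchors toughened over successive pulls by force-assisted ring hydrolysis. These covalent tethers were loaded once, with their maleimide adducts presumably still ring-closed, and may have snapped much earlier. An inflated bound would throw out valid simulations. I will extract detachment forces from single tethers with the right marker pattern, then send the median, upper percentiles and loading rates, claiming survival only over that measured range. Confirming the chemical cause would take a separate run with pre-hydrolyzed anchors.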